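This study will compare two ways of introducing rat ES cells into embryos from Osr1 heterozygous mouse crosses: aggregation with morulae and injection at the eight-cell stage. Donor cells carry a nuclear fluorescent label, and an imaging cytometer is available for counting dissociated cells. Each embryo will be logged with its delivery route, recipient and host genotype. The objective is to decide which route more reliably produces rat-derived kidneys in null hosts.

Both arms will end at E13.5. Kidney formation requires approximately 30–40% rat cells in the tail, a level apparently lethal beyond E14.5. A later endpoint could erase the successes of whichever route delivers more rat cells.

We will record viability and kidney number for all genotypes. Tail chimerism will equal labelled nuclei divided by total nuclei in dissociated tail, with a subset checked by flow cytometry. Non-null littermates will show whether it tracks kidney contribution.

Kidney number will be plotted against chimerism by arm and genotype. Because the expected threshold has little supporting data and may differ here, we will bracket it between the least chimeric null with kidneys and the most chimeric without.

Each arm will report how many live null chimeras fall above and below threshold, and the fraction with kidneys in each group. An arm lacking both kidneys and nulls near 30–40% will be inconclusive about renal potential.

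Differentiation will be assessed by WT1, PAX2 and LTL staining after five to seven days of filter culture in DMEM with 10% serum. Species-specific RT-qPCR will establish origin.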